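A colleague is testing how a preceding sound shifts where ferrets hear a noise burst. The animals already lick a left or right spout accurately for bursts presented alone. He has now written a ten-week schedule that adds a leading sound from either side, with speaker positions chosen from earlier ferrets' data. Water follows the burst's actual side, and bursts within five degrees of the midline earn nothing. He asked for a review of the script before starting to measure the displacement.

Withholding reward on ambiguous trials is a standard precaution, but it leaves an incentive to cancel the effect. Outside the unrewarded zone, each leading sound produces mistakes mainly in one direction. Ferrets that learn an opposing criterion get more water, so ten weeks of data could understate the displacement.

I advised him to interleave bursts presented alone and fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c) across conditions. In this expression, x is azimuth, λ is the lapse rate, Φ is the cumulative normal and S_c is noise. D is a shared spout preference, and P_c is each condition's perceptual displacement, held at zero for lone bursts.

He should start from informative priors based on the earlier ferrets and update trial by trial once all conditions have occurred. Water should go to rightward choices above the posterior mean of P_c and leftward choices below it. Excluding D keeps spout preferences unprofitable.

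This assumes lone bursts are heard without bias. Evidence for the approach is sparse, so he should try it on simulated learners and then monitor the daily estimates for shrinkage.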